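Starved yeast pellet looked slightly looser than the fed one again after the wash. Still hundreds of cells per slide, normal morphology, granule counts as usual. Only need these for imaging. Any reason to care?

No, not for imaging. Starved yeast can pack a little differently, and with plenty of cells, normal morphology and your usual granule counts, you can carry on as you are. Just pipette off the supernatant gently so the softer pellet stays put.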